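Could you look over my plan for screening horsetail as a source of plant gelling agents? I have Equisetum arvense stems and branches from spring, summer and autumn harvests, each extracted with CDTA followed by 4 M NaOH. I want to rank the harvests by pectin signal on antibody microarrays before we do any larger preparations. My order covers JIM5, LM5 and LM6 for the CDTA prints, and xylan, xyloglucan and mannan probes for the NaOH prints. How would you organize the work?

Most people would begin with exactly that split, since CDTA releases pectin readily from most plants. In horsetail it could hide much of what you want to rank. Galactan and arabinan signals can peak in NaOH, and in some tissues JIM5 gives about a fifth as much signal there as in CDTA. In spikemosses, even homogalacturonan emerges mainly in alkali. The horsetail evidence is tentative, so let your own material settle the allocation.

1. Before the full screen, try every antibody on both extracts of stems and branches from each season. This matters most. Include JIM5 on NaOH, because it can still detect homogalacturonan after 4 M alkali despite its preference for partial methyl esterification. Include the hemicellulose probes too, as some plant tissues release those polymers into CDTA.
2. Add LM19 to your order. It binds unesterified homogalacturonan and will show whether JIM5 is missing material after alkali, which differs from lab to lab.
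3. Choose spots below saturation that correspond to the same initial wall mass. For each probe, divide the NaOH signal by the sum of the CDTA and NaOH signals.
4. Remove the NaOH print for a probe only if that ratio stays near zero throughout, and the CDTA print only if it stays near one. Otherwise, rank harvests with both in view, so that a change in extractability is not mistaken for a change in abundance.
5. If a signal looks doubtful, pretreat replicate arrays with increasing amounts of the matching enzyme, such as galactanase for LM5. Binding should fall relative to buffer alone.
6. Before rejecting a harvest as low in pectin, analyze sugars in its unextracted wall, both extracts and the pellet. Immunolabeled sections can also expose unextracted pectin.

Treat the ranking as semi-quantitative. The ratios do not give yields by mass, and the NaOH prints cannot tell you how esterified the pectin was in the plant.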